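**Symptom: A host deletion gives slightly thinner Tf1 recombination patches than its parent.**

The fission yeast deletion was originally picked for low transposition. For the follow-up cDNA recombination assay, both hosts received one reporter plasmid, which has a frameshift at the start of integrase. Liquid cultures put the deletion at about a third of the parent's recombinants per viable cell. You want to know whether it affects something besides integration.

**First response:** Most people would compare the two frequencies directly and conclude that it does. That reading is correct here.

**Reason:** A frameshift reference is too low when the test strain makes integrase, because the protein adds recombination even without catalytic activity. These two hosts share a plasmid that supplies no integrase, so that difference cannot arise.

**Action:**

1. Confirm the reduction with independent transformants in liquid culture. Patches can conceal two- to fourfold changes.
2. Divide the deletion's mean frequency by the parent's, with no adjustment. A reproducible ratio near one-third means an approximately threefold defect independent of integration.
3. Quantify Gag. If it has fallen by half or more, investigate expression or protein stability first.
4. Assess mature cDNA by DNA blot. If it is scarce despite normal Gag, examine reverse transcription and cDNA stability. If it is plentiful, consider nuclear import and the host's recombination machinery.

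**Interpretation:** Record a defect outside integration. This assay cannot show whether the deletion also impairs integration of an intact element.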